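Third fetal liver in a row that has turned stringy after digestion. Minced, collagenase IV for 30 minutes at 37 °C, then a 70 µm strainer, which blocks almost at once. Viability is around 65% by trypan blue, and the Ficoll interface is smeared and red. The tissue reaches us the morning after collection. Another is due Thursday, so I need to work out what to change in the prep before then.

The stringiness is most likely DNA from cells that died overnight, which would also explain the blocked strainer and some of the smeared interface. On Thursday I'll add DNase I at 100 µg/mL to the collagenase, in HBSS with calcium and magnesium. EDTA stays out of the digest because it inhibits both enzymes.

Overdigestion may be adding to the damage. Fetal liver falls apart easily, so I'll cut to 15 minutes at 37 °C, pipette gently with a wide bore, and stop with cold medium containing 2% FBS. If strings remain, I'll give an aliquot fresh DNase for five to ten minutes. Clearing confirms DNA, while firm fragments are undigested tissue and can be digested separately. Then I'll dilute well, use a wetted 100 µm strainer before the 70 µm, and keep 20 µg/mL DNase in the washes, spinning at 300 g for ten minutes.

Some red at the interface is expected, since fetal liver is full of nucleated erythroid cells that don't pellet through Ficoll. To sharpen the band, I'll split the sample over several tubes, layering 30 mL over 15 mL Ficoll, and spin at 400 g for 30 minutes at room temperature with the brake off. Ammonium chloride lyses erythroblasts poorly, so if they interfere I'll use CD235a depletion or go on to CD34 selection.

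The delay probably accounts for much of the 65% viability. Before Thursday I'll ask for the tissue to travel in large pieces, fully covered in medium at 2 to 8 °C and clear of frozen packs. On arrival I'll tease apart a small piece without collagenase and compare its viability with the digest. If both are poor, transport is the likely problem and I'll push for same day delivery. If only the digest is poor, I'll switch to mechanical dissociation with DNase, provided I only need blood progenitors. Should the final prep remain below about 80% viable, I'll add dead cell removal.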